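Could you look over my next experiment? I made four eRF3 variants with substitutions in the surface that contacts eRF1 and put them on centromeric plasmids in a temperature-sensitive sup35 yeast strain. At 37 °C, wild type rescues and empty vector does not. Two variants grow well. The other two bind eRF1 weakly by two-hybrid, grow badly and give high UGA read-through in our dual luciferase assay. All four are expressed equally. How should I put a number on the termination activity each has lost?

Growth and read-through in a temperature-sensitive host can reflect two proteins, because heat may inactivate the chromosomal product without removing it. If that product still binds eRF1, your variants must compete with it. Wild type competes well, but a weak binder loses and looks worse than it is, even at 37 °C. Equal expression and empty vector do not exclude this, and a variant with no two-hybrid signal can still support growth.

1. Remove the resident eRF3, which matters more than anything else here. Put chromosomal SUP35 under a doxycycline-repressible promoter, or shuffle your plasmids into a deletion strain. Confirm the loss with a blot that distinguishes resident from plasmid protein.
2. Test identical constructs in both hosts, including the two good growers. Where a protein assembles with itself, the resident copy can also hide defects. If possible, add a partly defective variant that binds normally, which should score similarly in both.
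3. Grow the new host at 37 °C as well as 30 °C, so that you can recognize variants that are themselves heat sensitive.
4. Repeat the reporter assay there, since your present readings share any bias in growth. Percent read-through is 100 × (firefly/Renilla for UGA)/(firefly/Renilla for the sense control).
5. Compare hosts at 37 °C. Recovery confined to weak binders points to competition, which you can check by re-expressing the temperature-sensitive protein. A defect that survives removal belongs to the variant, and that is the number to report.

The evidence for competition is limited and qualitative, and results differ between labs, so let this comparison decide for each variant. There will be no competition if your resident protein is degraded or stops binding after the shift. For now, write that two variants complement poorly in the temperature-sensitive background, possibly because of competition.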